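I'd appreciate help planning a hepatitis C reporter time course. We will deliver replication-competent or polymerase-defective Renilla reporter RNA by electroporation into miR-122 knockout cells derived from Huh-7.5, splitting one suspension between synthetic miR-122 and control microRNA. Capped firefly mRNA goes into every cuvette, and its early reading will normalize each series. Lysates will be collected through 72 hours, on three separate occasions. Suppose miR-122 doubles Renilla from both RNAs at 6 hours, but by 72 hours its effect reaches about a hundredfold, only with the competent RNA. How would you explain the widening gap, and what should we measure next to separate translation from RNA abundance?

The early doubling occurs without a working polymerase, so it reflects better translation, protection of the input RNA, or both. With competent RNA, extra template and replicase feed successive rounds of copying, and six or seven compounded doublings would give about a hundredfold.

Could a quirk of the knockout line mislead you while every control looks fine? It would have to create a dependence on miR-122, since both arms share one suspension and differ only in the added microRNA. Clonal changes might alter overall permissiveness, but are very unlikely to invent a requirement already established for this virus.

Firefly also cannot reveal whether defective Renilla has decayed to background. That is likely by 72 hours, so its vanished response would not mean miR-122 had stopped acting.

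I would explain the gap as a modest early benefit amplified by replication, without claiming or excluding an additional direct effect on RNA synthesis. Next, measure full-length reporter RNA by northern blot alongside Renilla, especially for the defective construct at about 2, 4, 6 and 12 hours, washing well to remove extracellular input. Doubled light from equal RNA indicates translation, whereas doubled RNA indicates stabilization. Polysome profiles can confirm this. At 72 hours, expect RNA abundance to explain most of the gap.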